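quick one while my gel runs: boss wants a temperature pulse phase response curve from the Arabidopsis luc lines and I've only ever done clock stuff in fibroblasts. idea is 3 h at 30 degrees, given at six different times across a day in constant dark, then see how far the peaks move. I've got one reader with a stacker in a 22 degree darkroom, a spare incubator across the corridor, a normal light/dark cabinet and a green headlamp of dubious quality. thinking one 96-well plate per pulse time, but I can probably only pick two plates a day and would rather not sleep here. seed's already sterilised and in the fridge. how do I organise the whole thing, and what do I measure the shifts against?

Do two runs of four half-filled plates, each with three pulse plates and an unheated control. That's two plates' worth of picking per run. Keep time in the wells short and equal, since extra light/dark cycles there can weaken rhythms in darkness and delay the peaks.

- Sow on MS with 3% sucrose, since rhythms fade in darkness without sugar. Entrain for a week in 12:12 at 22 degrees.
- Add luciferin on the growth plates a day ahead. Pick 48 seedlings per plate in the last light period, as late as you can, and start hourly reads at that dusk.
- For run one, have lights on 08:00 to 20:00. Pulse the next day at 08:00, 12:00 and 16:00, which is 24, 28 and 32 h after last dawn.
- For run two, have lights on midnight to noon from sowing, so you can pick from early morning and load at noon. Pulses next day at 12:00, 16:00 and 20:00 give 36, 40 and 44 h, with one late evening.
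- Carry plates in a lightproof box and skip the headlamp, as even green light can shift plant clocks. Give the control the same trips.
- Heat foil-wrapped plates on a prewarmed metal block, checking a dummy well's temperature.

Record three more days and measure shifts against that run's control, ignoring the first 12 to 24 h because heat affects luciferase directly. Subtract any pre-pulse offset and plot advances as positive. Aim for three repeats of each run, since the plate is your replicate.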